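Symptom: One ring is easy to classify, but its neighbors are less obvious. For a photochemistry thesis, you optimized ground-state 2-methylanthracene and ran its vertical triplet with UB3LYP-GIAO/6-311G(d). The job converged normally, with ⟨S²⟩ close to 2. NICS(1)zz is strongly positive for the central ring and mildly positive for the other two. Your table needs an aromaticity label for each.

Triplet NICS(1)zz values from UB3LYP overstate antiaromaticity in small acenes by some 10–30 ppm against full π-space CASSCF, however clean the spin. Your central label should survive, but the outer rings may be nonaromatic.

To decide, run state-optimized CASSCF-GIAO with all fourteen π electrons and orbitals active, and treat values within a few ppm of zero as nonaromatic. Failing that, add UHF-GIAO with identical coordinates and basis, since its error tends to be opposite. Trust matching labels. If the two give modest values of opposite sign, list both and mark the ring probably nonaromatic.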